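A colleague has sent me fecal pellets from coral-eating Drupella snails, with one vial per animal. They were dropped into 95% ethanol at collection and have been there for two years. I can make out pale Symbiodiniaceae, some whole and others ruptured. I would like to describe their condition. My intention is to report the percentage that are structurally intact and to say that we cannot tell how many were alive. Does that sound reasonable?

Yes, that is the right reading of this material. Settling for morphology can waste information when Symbiodiniaceae have been fixed in 10% formalin, where cells preserved alive reportedly still keep out trypan blue. Your vials contain strong ethanol, which makes membranes permeable and extracts pigments. You therefore have no basis for expecting dye exclusion to reveal which cells were living at collection.

Carry on with the structural survey. Disperse each pellet gently and in the same way, since rough handling could add breakage. Write down your criteria for whole and ruptured cells before you start. Because the color has faded, confirm identity at high magnification, looking for a diameter of about 6–12 µm and a pyrenoid or accumulation body. Leave out fragments you cannot identify.

Make replicate chamber counts and calculate intact/(intact + ruptured) once per snail. Label the result as intactness among recognizable cells. Explain that dead cells may look whole, that storage may have altered their shape, and that completely digested cells are missing from the count. A viability estimate would require new samples.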